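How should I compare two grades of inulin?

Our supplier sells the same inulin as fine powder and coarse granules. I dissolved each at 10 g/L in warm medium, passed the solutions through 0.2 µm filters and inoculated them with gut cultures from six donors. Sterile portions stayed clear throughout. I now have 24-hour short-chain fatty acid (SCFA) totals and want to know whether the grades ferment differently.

Best answer: Calculate the fine-minus-coarse SCFA difference for each donor, then report the mean with its paired confidence interval.

Extra controls matter when solids remain in the culture. Inert particles can modestly boost SCFA even in abundant sugar, with smaller ones doing more. Evidence across labs is mixed, so with insoluble material you would check using beads of several sizes and masses in glucose medium.

Your inulin was dissolved and filtered, however, so the bacteria never met powder or granules. Beads would control for nothing here, and the ordinary paired comparison answers your question.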